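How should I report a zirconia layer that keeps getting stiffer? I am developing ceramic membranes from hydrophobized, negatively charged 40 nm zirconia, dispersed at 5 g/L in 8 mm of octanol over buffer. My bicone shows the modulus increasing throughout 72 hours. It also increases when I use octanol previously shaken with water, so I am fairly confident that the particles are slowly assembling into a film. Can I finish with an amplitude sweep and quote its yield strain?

Hold off on the sweep, because both runs could be measuring sediment. Oil/water interfaces usually carry negative charge and can repel even hydrophobized negative particles. However, water dissolved in octanol appears to weaken the repulsion between particles, and the resulting aggregates fall far faster than individual ones. A bicone cannot tell their deposit from an adsorbed film.

Your repeat does not resolve this. Presaturation stops water transfer, but it exposes the zirconia to water immediately and may speed deposition. Work through these steps instead.

1. Vary the water content directly. Prepare dispersions in dry, partly wet and saturated octanol, and layer another dry portion over buffer. Record haze and supernatant concentration throughout 72 hours. Use 8 mm of oil in vessels made of the same material as your cell, since settling may not show up in plastic tubes.

2. Convert the loss into monolayers with N ≈ ΔcH/(0.6ρd). Here Δc is the mass concentration lost, H is oil depth, ρ is particle density and d is diameter. Taking ρ as 5,700 kg/m³, even a 1% loss, or 0.05 kg/m³, would give you about three monolayers.

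3. If wetter samples settle sooner, begin with dried oil and analyze only the interval before appreciable deposition. A yield strain measured on the later sediment is not a film property.

4. Test adsorption by pendant drop tensiometry at several pH values against a particle-free blank, ideally with positively charged particles as a positive control. Lower tension supports adsorption once you have ruled out impurities. Unchanged tension alone still allows sparse adsorption.

5. Read the results together. No plateau, visible haze and unchanged tension should be reported as probable sedimentation with no evidence of spontaneous adsorption.

This reasoning comes indirectly from silica in octanol, and presaturation's effect on the modulus is inferred from settling, so let your own samples set the cutoff. It also says nothing against making emulsions, where vigorous mixing can overcome the barrier.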